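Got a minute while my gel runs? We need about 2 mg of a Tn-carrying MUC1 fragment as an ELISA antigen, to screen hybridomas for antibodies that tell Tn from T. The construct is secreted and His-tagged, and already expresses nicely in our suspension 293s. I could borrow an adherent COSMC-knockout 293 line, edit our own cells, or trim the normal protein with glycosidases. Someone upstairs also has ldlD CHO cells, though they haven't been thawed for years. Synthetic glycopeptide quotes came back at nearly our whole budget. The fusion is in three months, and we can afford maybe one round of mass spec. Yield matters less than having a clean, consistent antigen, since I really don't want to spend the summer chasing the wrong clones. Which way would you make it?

I'd knock out the T synthase, C1GALT1, in your own suspension 293s, which keeps your working expression system and blocks T synthesis at source. COSMC-knockout 293s can retain a little T, apparently because COSMC2 acts as a weak backup chaperone, and any on your antigen could mislead your screen. Deliver Cas9 RNPs, sort VVA-positive cells after 7 to 10 days, and confirm they're PNA-negative after sialidase. Allow six to eight weeks to purified protein.

Borrow the adherent knockout now as insurance, and use it first if you also need immunogen, where trace T matters less. Glycosidase trimming risks residual T, while ldlD cells can scavenge galactose from serum.

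Make one batch, purify by nickel and size exclusion, and check it with lectins before spending your mass spec run. Include a sialidase treatment to convert any sialyl-Tn to Tn. Desialylate your normal protein too, as a matched T-bearing counterscreen, remembering that it may also carry Core 2 and some Tn.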